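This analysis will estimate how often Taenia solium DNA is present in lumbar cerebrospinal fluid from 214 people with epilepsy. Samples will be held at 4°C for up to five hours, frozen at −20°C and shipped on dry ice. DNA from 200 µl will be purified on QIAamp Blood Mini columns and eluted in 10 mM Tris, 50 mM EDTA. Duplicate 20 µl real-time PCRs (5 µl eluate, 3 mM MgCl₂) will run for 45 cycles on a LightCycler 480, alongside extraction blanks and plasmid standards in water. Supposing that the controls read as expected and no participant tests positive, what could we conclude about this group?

The elution buffer contains 50 mM EDTA, a hundred times the concentration in the kit's usual buffer. Adding 5 µl to a 20 µl reaction gives 12.5 mM EDTA against 3 mM magnesium. EDTA binds magnesium one to one, so this roughly fourfold excess will leave essentially none for the polymerase, and every participant's reaction will fail whether or not parasite DNA is present.

The controls will not reveal this. The plasmid standards are in water and will amplify normally, while the extraction blanks are expected to be negative anyway. A result of 0 in 214 would therefore say nothing about how often T. solium DNA is present, and no prevalence or upper confidence limit should be reported.

Elution should instead use 10 mM Tris with no more than 0.5 mM EDTA, and any existing eluates should be repurified. Each specimen should receive an internal control before extraction, and target-spiked cerebrospinal fluid should be processed alongside. Negatives will count only when those controls amplify.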